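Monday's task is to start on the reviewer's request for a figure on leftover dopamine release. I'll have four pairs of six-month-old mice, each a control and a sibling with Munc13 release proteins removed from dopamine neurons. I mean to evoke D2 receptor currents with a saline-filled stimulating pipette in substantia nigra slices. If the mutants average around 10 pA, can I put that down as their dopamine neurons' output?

My knockout is selective for dopamine neurons, but my electrical stimulus isn't, and norepinephrine axons may contribute. In nigral slices from this line, the α2 adrenergic agonist UK14,304 reversibly halves the current, roughly speaking, while trimming controls by about a sixth. A bare 10 pA would hide that.

For mutants and siblings alike, I'll follow the baseline with eight minutes of 1 µM UK14,304, then eight of the antagonist idazoxan at 1 µM to verify recovery. The reviewer will get both baseline and drug-resistant amplitudes.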